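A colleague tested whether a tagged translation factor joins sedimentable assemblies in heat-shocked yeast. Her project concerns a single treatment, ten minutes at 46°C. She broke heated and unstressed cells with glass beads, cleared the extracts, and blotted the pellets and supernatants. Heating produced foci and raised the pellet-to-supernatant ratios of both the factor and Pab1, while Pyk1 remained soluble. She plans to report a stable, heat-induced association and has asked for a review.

Her conclusion is sound. Native fractionation can mislead after mild stress, when a protein may leave fragile foci during lysis even though Pab1 still pellets. Crosslinking before lysis is then useful for separating poor retention from poor recruitment.

Here the only stress was 46°C, which produces sturdy granules, and the factor plainly survived extraction. Nothing in her claim depends on a missing band or a comparison with gentler heating, so formaldehyde is unnecessary. She should report the native ratios relative to the unstressed control, show the micrographs alongside, and proceed as planned.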